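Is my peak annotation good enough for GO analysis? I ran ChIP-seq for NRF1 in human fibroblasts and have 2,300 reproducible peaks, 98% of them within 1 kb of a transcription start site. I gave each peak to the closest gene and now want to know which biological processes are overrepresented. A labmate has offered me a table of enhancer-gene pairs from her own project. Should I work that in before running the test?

Enhancers can regulate genes beyond their closest neighbor, and catalogs record only some of those links. When many peaks lie over 5 kb from a start site, you should therefore use known links, keep enhancer boundaries unextended, and give every unlinked peak to its nearest gene so that its signal survives.

Your peaks, however, are almost all at promoters, where that procedure would choose the nearest gene anyway. The table would change next to nothing. Keep your assignments and run the enrichment test as planned.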